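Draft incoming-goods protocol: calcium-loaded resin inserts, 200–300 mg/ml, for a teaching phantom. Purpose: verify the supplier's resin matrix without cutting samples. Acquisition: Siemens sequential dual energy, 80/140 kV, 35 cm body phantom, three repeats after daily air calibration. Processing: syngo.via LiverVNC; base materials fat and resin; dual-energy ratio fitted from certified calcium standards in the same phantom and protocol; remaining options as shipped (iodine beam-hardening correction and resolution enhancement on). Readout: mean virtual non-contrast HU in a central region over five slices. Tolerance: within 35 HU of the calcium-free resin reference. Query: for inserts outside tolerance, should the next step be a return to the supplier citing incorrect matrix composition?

What would an out-of-tolerance reading tell me? It could mean the wrong resin. It could also mean that the software subtracted the calcium incorrectly. I need to separate these before blaming the supplier.

Could motion, noise or drift explain it? I doubt it. The phantom is still, the scanner is calibrated daily, and the readout averages slices and repeats. A central region should also limit edge effects from resolution enhancement, provided the inserts are reasonably wide.

Is the calcium ratio wrong? It comes from certified standards in the same phantom and protocol, so I expect it to describe the measured images well. But does the decomposition use those values unchanged? The iodine beam-hardening correction is still on. It assumes that strong enhancement comes from iodine, whose energy dependence differs from that of calcium. Entering a calcium ratio does not necessarily change that assumption. I would expect any resulting bias to grow with concentration.

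Could that bias reach 35 HU? These inserts contribute hundreds of HU, and the two energies separate calcium only modestly from resin. With a ratio near 1.5, the virtual non-contrast value is roughly three times the high-energy value minus twice the low-energy value. An unmatched shift of 12 to 18 HU therefore uses the whole tolerance. Repeats would not remove it, and the calcium-free reference would not reveal it.

So should a failure trigger a return? No, not on this reading alone. I think a processing artefact is a substantial risk, though I cannot give its size or sign. I would first reprocess the existing scans with the iodine correction off, checking the ratio under that setting. I would then run certified standards of known matrix at 200 to 300 mg/ml through the same processing. I would cite incorrect composition only if those standards recover their matrix value and the inserts still fail.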